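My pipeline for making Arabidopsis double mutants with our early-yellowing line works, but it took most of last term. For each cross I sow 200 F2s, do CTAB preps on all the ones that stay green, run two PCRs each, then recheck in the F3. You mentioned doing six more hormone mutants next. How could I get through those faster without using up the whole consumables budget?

The biggest saving is to genotype the plants that turn yellow instead of those that stay green. Assuming your mutation is recessive, about three quarters of the F2 stay green anyway, so you're doing roughly 150 preps to find a dozen doubles at most. The yellow plants are already homozygous for your mutation and only need the hormone locus tested.

Sow about 80 to 100 F2s per cross and run that one PCR on 16 to 20 yellow plants. If the loci are unlinked and yellowing persists in the double, a quarter will be what you want. If none is, suspect suppression or linkage, and self a yellow plant heterozygous for the hormone mutation. A quarter of its F3 will be doubles, with matched siblings for comparison. That cuts about 300 PCRs per cross to a few dozen.

If only about one F2 in 16 yellows and none of those carries the hormone mutation, one copy may be enough to suppress yellowing, even if the allele is normally recessive. For that cross, screen green plants for homozygotes of your mutation, then test their hormone locus, as only about a third will be doubles.

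Replace CTAB with a quick Edwards prep, using a small piece of young leaf and 1 µl of extract in a 10 µl reaction. For T-DNA alleles, try all three primers in one tube, checking first on a known heterozygote. Keep CTAB for stubborn markers.

Some hormone mutants can be selected without PCR. For example, ein2 seedlings stay long on 10 µM ACC after three days in the dark, and you can transplant those. This is also the better route when you expect suppression, since you then genotype only for your own mutation. Watch for awkward ones: coi1 is usually male sterile and kept heterozygous, and strong GA-deficient mutants need GA to germinate.

Make all six crosses together, confirm the F1s by PCR, and grow them in long days at about 22°C. Check map positions first, because closely linked pairs need larger families. Keep the F3 check, but limit it to both loci in two or three lines per cross, done while you bulk seed for experiments.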